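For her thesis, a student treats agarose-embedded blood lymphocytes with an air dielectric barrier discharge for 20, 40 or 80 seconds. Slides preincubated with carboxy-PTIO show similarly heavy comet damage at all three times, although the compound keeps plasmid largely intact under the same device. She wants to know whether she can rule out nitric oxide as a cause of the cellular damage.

Can she rule it out?

No. A scavenger that protects plasmid can itself damage cellular DNA. Carboxy-PTIO alone can give lymphocytes roughly 60% comet damage, unchanged by plasma.

Which control does she need?

She needs unexposed lymphocytes incubated identically with carboxy-PTIO, compared with vehicle and buffer. If that control is missing or high, nitric oxide's role is undetermined.

Is the compound always damaging?

No. Evidence is limited and mixed, and it appears harmless or protective in some other cells and assays. Run that control in your own cells to find out.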